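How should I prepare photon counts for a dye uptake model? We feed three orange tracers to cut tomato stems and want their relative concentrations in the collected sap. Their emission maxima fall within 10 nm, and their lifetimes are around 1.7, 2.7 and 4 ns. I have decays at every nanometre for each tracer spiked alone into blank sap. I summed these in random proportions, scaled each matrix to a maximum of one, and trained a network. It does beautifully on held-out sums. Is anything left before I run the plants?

Yes, change the scaling and retrain. Your held-out sums share the training set's exact spectral quirks, so they cannot tell you how the model handles real sap. Dividing by one maximum retains those quirks, and they are easier to learn than decay rates. If a real sample's spectrum shifts slightly toward one tracer, that tracer gets extra credit, potentially ten percentage points or more.

Make the model read the decays instead:

1. Use background-free references, trimmed from the peak and expressed per unit concentration at a common exposure.
2. Add them in your chosen proportions while they still have their natural brightness.
3. Delete the low-signal wavelengths, where repeat measurements disagree badly on lifetime. Otherwise the next step boosts noise. Delete the same ones everywhere.
4. Most importantly, divide each remaining decay by its own height, taken from a polynomial through that matrix's channel peaks.
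5. Flatten and train, and process plant samples to match.

This hasn't been widely validated, so spike blank sap with known ratios and run both models. Be suspicious if a tracer you added comes back near zero.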